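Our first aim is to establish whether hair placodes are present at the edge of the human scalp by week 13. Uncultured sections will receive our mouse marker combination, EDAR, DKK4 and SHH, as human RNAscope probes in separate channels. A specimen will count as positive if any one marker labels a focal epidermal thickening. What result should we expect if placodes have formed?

**Review:** Importing a panel from another species always makes me pause, since corresponding structures may not express corresponding genes. Indeed, DKK4 will almost certainly be blank. For unknown reasons it is essentially undetectable in native human fetal skin, although culture, especially with WNT3A and RSPO2, induces it. A study relying on it alone would miss placodes, and a claim about its absence would need stimulated explants to validate the probe.

To mislead you, though, that blank would have to change a specimen's score. Your rule accepts any one marker, and both EDAR and SHH label human placodes well. Expect thickenings positive for those two, giving the same answer whatever DKK4 does. This aim needs no explants, so stain and score as proposed.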